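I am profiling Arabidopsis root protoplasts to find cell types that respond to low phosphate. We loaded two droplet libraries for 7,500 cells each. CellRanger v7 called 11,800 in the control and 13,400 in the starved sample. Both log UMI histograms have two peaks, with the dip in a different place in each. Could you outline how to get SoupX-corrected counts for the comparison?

Start by reducing those calls. The surplus low-count barcodes are probably empty droplets or broken protoplasts, and they can multiply SoupX's estimate, erasing real phosphate responses during correction.

1. Rerun each library with `--force-cells=9000`, a starting margin of 20%.
2. Check that the lower peak is smaller but still visible. Raise the cap if it is gone, since you may be losing cells.
3. Cut at each library's own dip, sparing low-count clusters with distinctive markers.
4. Recluster and run SoupX with the full raw matrix, correcting once estimates agree across nearby caps.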